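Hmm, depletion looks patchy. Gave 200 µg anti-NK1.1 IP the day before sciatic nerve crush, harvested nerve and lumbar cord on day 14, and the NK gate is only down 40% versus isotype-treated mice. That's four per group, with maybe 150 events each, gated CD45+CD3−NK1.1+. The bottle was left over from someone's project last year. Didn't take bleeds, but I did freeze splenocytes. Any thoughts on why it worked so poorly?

Most likely the depletion worked and NK cells were returning, since fifteen days is long for one dose. The old antibody may also have lost activity, and 150 events with four mice makes that 40% imprecise.

Thaw the splenocytes and stain for viability, CD3, NKp46 and CD49b, as residual PK136 can mask NK1.1 and flatter your depletion. A still-depleted spleen points to tissue gate background, resistant resident ILC1s, or activated microglia and macrophages, which can express NK1.1 themselves. That expression isn't settled and may not occur after crush, so check with CX3CR1 and F4/80 in your tissue panel, alongside an FMO and CD49a. A replenished spleen means rebound or bad antibody.

Next time, use fresh PK136 at 200 µg on days −3 and −1, then every five days. Bleed at surgery and day 7, looking for over 90% depletion, and pool nerves for more events. Before reusing the old bottle, test it in two mice and bleed at 48 hours.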